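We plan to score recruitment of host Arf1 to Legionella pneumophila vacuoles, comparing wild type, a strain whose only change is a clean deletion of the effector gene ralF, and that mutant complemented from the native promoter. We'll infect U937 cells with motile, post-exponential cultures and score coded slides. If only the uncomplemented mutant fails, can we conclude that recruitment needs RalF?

Scoring bias would be most people's objection, but coding the slides handles it. A subtler issue with deletions is that they can bring down shared machinery, exaggerating the missing function's importance. In Legionella, deleting the adaptor gene icmS causes the coupling protein DotL to be degraded at stationary phase, reducing export generally. Inducible reporter assays in that mutant therefore need late exponential cultures.

Yours, however, is an ordinary infection with natively expressed effectors. You've removed one cargo, and every strain retains IcmS and the secretion genes. Post-exponential cultures are right for this, particularly as many effectors appear only near stationary phase. Harvest when motile, as planned, and read that pattern as showing that recruitment requires RalF under your conditions.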